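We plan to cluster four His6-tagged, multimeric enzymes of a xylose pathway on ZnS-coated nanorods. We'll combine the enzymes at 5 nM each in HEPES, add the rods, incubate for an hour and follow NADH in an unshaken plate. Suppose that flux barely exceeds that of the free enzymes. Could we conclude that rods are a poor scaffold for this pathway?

Not yet, because your scaffold meets all its binding partners at once. When components stick quickly and tightly, they have little chance to rearrange, so their order of arrival probably decides which become neighbours. Your enzymes may cross-link the rods with consecutive steps poorly placed, and you would blame the material for flux lost during assembly.

On nanoplatelets, adding enzymes in pathway order can give more flux than premixing, while reverse order gives less. That ranking comes from one cascade and other labs' results are mixed, so for rods it is a suspicion to test.

Start with buffer and rods. Add the first enzyme, mix gently, wait 10 minutes, and continue down the pathway. In another tube, add a quarter of the rods before each enzyme, leaving 10 minutes between additions, since this can help further on quantum dots. Give both the same final incubation as premixed and rod-free controls, and assay in triplicate at identical enzyme concentrations. If premixing was holding flux back, an ordered preparation should beat it. Judge the rods by the fastest version.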